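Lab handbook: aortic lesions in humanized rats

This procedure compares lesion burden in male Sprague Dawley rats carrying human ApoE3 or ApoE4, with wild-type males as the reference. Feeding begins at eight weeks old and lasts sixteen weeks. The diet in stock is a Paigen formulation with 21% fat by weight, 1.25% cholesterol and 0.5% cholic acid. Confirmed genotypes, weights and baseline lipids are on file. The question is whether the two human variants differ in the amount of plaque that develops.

1. Match the diet against the genotype records. This formulation is dangerous in rats that lack ApoE or carry ApoE2, probably because they clear lipoproteins too poorly to handle the load. It can kill every knockout within two weeks, suddenly and apparently through pulmonary edema, so long studies in those lines need chow or a milder diet piloted for survival. This cohort contains only ApoE3, ApoE4 and wild-type rats, which tolerate it for about four months. Use the stocked diet as planned, without a separate survival pilot.

2. Randomize rats of each genotype to Paigen diet or chow. The chow groups show how much disease the genotype produces by itself.

3. Follow routine welfare checks, weighing and lipid sampling. Experience with these diets is mixed across laboratories, so use those records to confirm tolerance in our colony, and necropsy any unexpected casualty promptly.

4. At sixteen weeks, collect the heart with the aortic root attached. Rats resist plaque, and the root can contain lesions even when the opened aorta looks clean.

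5. Freeze the root and take ten sections about 180 µm apart through the valve. Sampling several levels keeps one unusually large or small lesion profile from determining the result.

6. Stain with Oil Red O. Keep this tissue out of paraffin, because processing dissolves the fat that the stain detects.

7. On coded slides, calculate 100 × stained plaque area / root area for each section, and average the ten values for each rat. The ratio allows for vessel size, and averaging keeps the animal as the unit of analysis.

8. Compare each diet group with its own chow group, then test whether the diet effect differs between ApoE3 and ApoE4. Report confidence intervals, since lesions may be slight in both.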